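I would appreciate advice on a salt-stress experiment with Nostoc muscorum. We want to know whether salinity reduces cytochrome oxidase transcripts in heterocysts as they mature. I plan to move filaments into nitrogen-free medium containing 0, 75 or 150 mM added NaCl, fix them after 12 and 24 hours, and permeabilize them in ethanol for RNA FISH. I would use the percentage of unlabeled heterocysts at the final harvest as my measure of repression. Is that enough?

Heterocysts can lose their FISH signal during maturation and show it again later. In ethanol-permeabilized Anabaena PCC 7120, cox2 labeling lasts to around 20 hours after step-down, is absent at 24, and is back at 48, including in cells that look fully mature. Your organism and probes need their own timetable, so above all, run a pilot that continues beyond any blank. If the forming envelope is what stops labeling, salt that merely shifted its development could pass for a regulator of your genes.

1. At each salinity, sample one culture at 12, 16, 20, 24, 36 and 48 hours. Keep some growing in case you need later harvests.

2. Fix with formaldehyde, then hold every sample in 70% ethanol for an hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature. Use identical timings throughout. In Anabaena this allows labeling before and after the blank period without removing it.

3. At about 16, 24 and 48 hours, and at any other harvest you hope to use, prepare parallel aliquots with oxidase probes, a ribosomal RNA probe and no probe.

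4. Assign stages with the FISH channel hidden. Cells with reduced chlorophyll fluorescence are candidate proheterocysts, and those that also have a thick brightfield envelope count as mature. Apply that rule to late positives too, or you risk throwing out the cells you want.

5. Compare the ribosomal aliquot with the no-probe background. Where only vegetative cells label, leave that combination of salt and time out of your repression score.

6. Verify any apparent transcript loss by RT-qPCR, preferably on enriched heterocysts.

Hold off on the 24-hour endpoint. Run the pilot at all three salinities, and schedule the main comparison for times when heterocysts of matching stage take up the ribosomal probe.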